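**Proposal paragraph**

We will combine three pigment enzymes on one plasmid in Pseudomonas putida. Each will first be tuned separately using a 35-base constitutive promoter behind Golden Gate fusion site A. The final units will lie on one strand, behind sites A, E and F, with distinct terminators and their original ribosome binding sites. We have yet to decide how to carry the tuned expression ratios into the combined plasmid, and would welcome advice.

**Review**

Two of these promoters will be calibrated beside one sequence and used beside another. A very short regulatory part may not contain everything that sets its strength, probably because polymerase also binds the DNA just upstream. Its calibration then belongs to the part and junction together.

Here the second and third enzymes acquire new junctions. Their levels could shift independently, and a poor pigment yield would be blamed on the chosen ratios when those ratios had never been achieved. This is a suspicion for P. putida, since the evidence comes from E. coli, and I can't predict the direction.

In E. coli, changing only the four-base scar from A to E weakens J23100 about 12.5-fold. I would therefore measure each promoter with a fluorescent reporter behind both A and its destination site, in your host. Agreement would let you proceed. Better still, tune each behind its final junction and keep that junction.

If a promoter must move and misses its target, avoid a single designed spacer, because supposedly neutral ones are unreliable. Place 36 random bases between scar and promoter in the worst context, and screen about 190 clones against the original level. Retest and sequence the matches, use a different spacer for each promoter, and verify expression in the complete plasmid.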